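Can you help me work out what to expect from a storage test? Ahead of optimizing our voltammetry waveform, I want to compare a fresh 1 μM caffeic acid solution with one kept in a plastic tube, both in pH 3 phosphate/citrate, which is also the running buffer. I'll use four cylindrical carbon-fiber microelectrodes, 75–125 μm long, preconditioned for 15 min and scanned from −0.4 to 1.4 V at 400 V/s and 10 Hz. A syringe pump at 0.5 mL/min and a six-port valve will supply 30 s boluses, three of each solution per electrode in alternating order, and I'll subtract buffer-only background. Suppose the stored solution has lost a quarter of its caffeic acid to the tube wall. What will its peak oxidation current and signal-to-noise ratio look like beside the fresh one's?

In fast-scan voltammetry, caffeic acid reaches the carbon fiber, adsorbs between scans and is oxidized to its quinone on each positive sweep. Around 1 μM, the background-subtracted peak is approximately proportional to concentration. The noise comes mainly from the electronics and fluctuations in the much larger charging current, so it hardly depends on how much analyte is present.

Your 0.5 mL/min is slower than the roughly 2 mL/min often used in flow cells, which could matter if the bolus were badly diluted before the response developed. However, 30 s delivers 250 μL, ample to flush typical narrow tubing and the region around the tip. The rise may be more gradual, but both solutions experience the same delivery and the same pump noise, so the flow rate won't materially change their ratio. Their matching buffer avoids a pH transient, and alternating the injections spreads any slow sensitivity drift across both.

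The stored solution, at 0.75 μM, should therefore give about 75% of the fresh solution's peak oxidation current and about 75% of its signal-to-noise ratio, with essentially the same peak potential and voltammogram shape. For illustration, a fresh response of 20 nA over 0.2 nA of noise would become 15 nA, taking the signal-to-noise ratio from 100 to 75. Longer fibers will give larger currents, so calculate the stored-to-fresh ratio within each electrode and then average the four.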